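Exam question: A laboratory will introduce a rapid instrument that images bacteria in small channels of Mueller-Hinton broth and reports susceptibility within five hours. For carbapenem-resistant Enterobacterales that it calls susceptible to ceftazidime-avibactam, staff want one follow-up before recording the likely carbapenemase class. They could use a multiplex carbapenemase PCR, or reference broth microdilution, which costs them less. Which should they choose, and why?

Model answer: A follow-up is informative to the extent that it can fail differently from the first test. If both depend on an enzyme working in much the same environment, and that environment is short of something it needs, they can agree and still miss it.

The instrument and the reference method both measure growth in broth. Metallo-β-lactamases escape avibactam but require zinc, and the roughly 0.02 mM found in some standard media appears insufficient for certain producers to show resistance. That evidence comes from few isolates and other equipment, so the new instrument can only be suspected of the fault. Microdilution, however, is already known to miss some producers. Choosing it risks turning a mistaken "class B absent" into a confirmed one.

They should choose PCR, making sure that it covers NDM, VIM and IMP, because a susceptible result by either growth method leaves class B possible. A positive should prompt a warning to the clinicians. It should also prompt an EDTA-modified carbapenem inactivation test, as a damaged gene could explain the susceptibility. For active producers, replicate runs with and without about 0.07–0.17 mM added zinc sulfate, using several concentrations, control strains and growth controls, should show whether zinc affects this instrument's calls. Those runs are unvalidated and must stay out of routine reports.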